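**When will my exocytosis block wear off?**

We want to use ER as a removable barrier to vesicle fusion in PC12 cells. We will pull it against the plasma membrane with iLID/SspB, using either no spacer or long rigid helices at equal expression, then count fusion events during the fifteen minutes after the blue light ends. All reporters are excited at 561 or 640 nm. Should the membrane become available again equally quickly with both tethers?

**Best answer**

The usual concern is that imaging will keep iLID switched on, but your excitation lines lie outside its activating range.

I would look instead at the assumption that connectors of different lengths release a surface on the same schedule. Where many connectors act together, a longer span probably lets more of them catch hold over a larger region. Turning off their attraction then needn't free that region equally fast.

For you, that region is membrane that vesicles need to reach. The long tether will leave more of it covered, for longer. If covering it does suppress fusion, you could mistake a barrier that is still in place for a lasting defect in secretion caused by wide junctions.

Whatever the mechanism turns out to be, lengthening a rigid spacer makes these contacts appear faster, grow bigger, disperse more slowly and level off further above their starting area. The short tether is the more reversible, despite holding its partners closer. Even that one takes about six minutes to get halfway through recovery after dim light, so fifteen minutes may be too brief for either.

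Record the barrier along with the fusion events. Segment the plasma membrane partner's channel with a top-hat filter and Otsu threshold, excluding pre-existing intracellular puncta. Extend the recording until the covered area stabilizes, and fit its decline without forcing it to baseline. Then plot fusion rate against the area still covered. For a barrier you can remove, favour the spacer-free pair.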